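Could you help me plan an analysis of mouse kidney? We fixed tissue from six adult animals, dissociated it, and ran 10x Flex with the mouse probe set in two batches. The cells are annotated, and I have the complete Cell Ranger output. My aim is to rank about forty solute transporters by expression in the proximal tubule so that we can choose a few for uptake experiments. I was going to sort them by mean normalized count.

Flex counts arise when probe pairs hybridize to a transcript and are ligated. Most genes have about three pairs, whose counts are added together. Their yields can differ more than a hundredfold, so a transporter with one working probe could read about threefold lower than an equally abundant one with three. That could reorder your shortlist.

1. Restrict the raw probe-by-barcode matrix to called cells.
2. Pool all six mice and calculate each probe's mean, including zeros.
3. Compute r = probe mean / highest probe mean for that gene. Distrust this ratio for barely detected transporters.
4. Drop probes with r below 0.2, using one list for both batches. This cutoff is a heuristic, so plot r and also try 0.1 and 0.3.
5. In each cell, divide each gene's retained counts by its number of retained probes, then normalize.

Confirm that dominant probes mark the expected nephron segments and that discarded ones are not informative in rare cells. Then compare this ranking with the default one. The adjustment has no proven accuracy advantage and does not give absolute abundance, so favor transporters that rank well in both.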